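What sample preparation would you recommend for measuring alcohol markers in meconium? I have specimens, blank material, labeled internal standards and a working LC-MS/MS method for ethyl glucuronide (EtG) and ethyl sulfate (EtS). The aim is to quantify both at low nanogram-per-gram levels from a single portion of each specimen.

Elute them separately from 100 mg aminopropyl silica, because the usual ammonia in methanol releases meconium interferences too. Once the extract is loaded, washed with methanol and dried, work in 1 mL volumes. Ammonium hydroxide (25% stock) mixed 5:95 with acetonitrile gives you EtS, while EtG and the interferences remain bound. After that, 1% formic acid in methanol carries the interferences to waste without dislodging EtG. Rinse with methanol, dry, and raise the acid to 3% to collect EtG. Evaporate each eluate on its own. Other brands may behave differently, so confirm the split in spiked blank meconium.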